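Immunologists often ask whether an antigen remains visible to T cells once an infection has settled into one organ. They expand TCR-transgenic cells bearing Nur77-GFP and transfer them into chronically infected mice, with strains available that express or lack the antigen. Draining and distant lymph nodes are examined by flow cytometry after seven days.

A hasty verdict of "no recognition" from unchanged GFP could miss a severalfold proliferative response. GFP is transient, whereas each division permanently halves a dye loaded before transfer. Therefore label the cells and measure F, the percentage of recovered donors with no dye left. Since inflammation and prior culture also drive division, antigen's contribution is mean F with antigen minus mean F in matched parental infection. Distant nodes cannot replace that control, being potentially just as positive despite minimal pathogen DNA. Reporter failure is thinly documented, so compare GFP between strains yourself.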